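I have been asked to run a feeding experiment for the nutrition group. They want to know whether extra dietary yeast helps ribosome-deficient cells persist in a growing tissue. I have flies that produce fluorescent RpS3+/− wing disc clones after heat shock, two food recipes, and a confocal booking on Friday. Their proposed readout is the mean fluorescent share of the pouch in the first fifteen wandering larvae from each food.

Taking the first fifteen leaves the sex ratio uncontrolled, and that could create a diet effect by itself. Minute clones cover substantially less of the pouch in males. If my yeast sample happens to be mostly female, I could credit the food with a rescue it never caused.

I will sort larvae by their gonads before dissection, since male gonads are much larger, and keep the sexes in separate tubes. Both diets will go through each heat shock together. I will then compare loser area divided by pouch area between diets within each sex and batch.

Switching to autosomal FLP would not remove the gap, and neutral clones would not reveal it because they do not show it. Those observations come from one laboratory, so I will check the gap on each food using siblings.

I also need full-depth apoptosis staining, scored within 8 µm of winners and separately in clone centres. Border death shows no detectable sex difference. If yeast increases coverage without changing that death, I will suggest a growth effect.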